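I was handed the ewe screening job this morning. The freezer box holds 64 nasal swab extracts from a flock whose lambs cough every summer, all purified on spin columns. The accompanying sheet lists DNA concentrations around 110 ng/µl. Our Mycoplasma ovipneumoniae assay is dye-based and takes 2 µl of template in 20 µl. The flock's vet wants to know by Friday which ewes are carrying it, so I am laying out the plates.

That works out to 220 ng per well, a lot of DNA for a swab, and probably mostly sheep. Whether that DNA itself inhibits is unproven, but I cannot trust a column to have cleaned up such dirty material. My instinct is to load it neat for maximum target. Yet if dilution removes more than 3.3 cycles of delay, it wins, and it could multiply my positives severalfold.

So all 64 go on both neat and at 1:10, and either well counts if its melt peak is right. Diluted Cq minus neat Cq should be about 3.3, and much less means inhibition. I must tally dilution-only positives separately, since the worst extracts will have no neat Cq to subtract. The supporting evidence is narrow, so if I see normal gaps and no rescues, I will return to neat.

On Friday I can report only detectable shedding, because even diluted nasal extracts can miss most carriers. I will ask the vet to resample the negatives from the nasopharynx, which yields more organism with less background and less inhibition.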